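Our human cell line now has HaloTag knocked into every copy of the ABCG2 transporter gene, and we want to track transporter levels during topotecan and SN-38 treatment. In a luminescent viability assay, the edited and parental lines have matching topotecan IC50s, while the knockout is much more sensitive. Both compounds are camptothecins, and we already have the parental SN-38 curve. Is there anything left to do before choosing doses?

Letting one compound stand for its family is common, but it assumes that the tag affects every substrate equally. A fusion could export topotecan normally and handle SN-38 poorly. A dose the parent tolerates would then give you expression data from dying cells. Chemical similarity cannot tell you whether this has happened.

Run full viability curves for the parental, edited and knockout lines together on both compounds, matching seeding density and exposure time. Make the ranges wide enough to bracket each IC50, and replicate small shifts.

For each compound, parental IC50 divided by edited IC50 measures resistance lost. Edited IC50 divided by knockout IC50 measures resistance kept. A partly impaired line can still track expression if it remains well separated from the knockout on both. Move or replace the tag if it doesn't, or if you need native transport rates.

Select exposures from the edited line's curves, checking growth and transporter signal over several doses. That line is also the comparator for later variants. If the native dose response matters, check ABCG2 mRNA in parental cells.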